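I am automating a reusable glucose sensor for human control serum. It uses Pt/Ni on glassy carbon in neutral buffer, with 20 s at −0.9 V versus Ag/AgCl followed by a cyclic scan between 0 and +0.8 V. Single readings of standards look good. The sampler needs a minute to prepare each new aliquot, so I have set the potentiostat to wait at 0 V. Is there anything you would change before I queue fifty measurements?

Change that waiting potential to −0.2 V. Although 0 V sounds harmless, holding there or at +0.2 V worsens repeat performance. Glucose is oxidized on your nickel, with platinum serving as the hydroxide source, and oxidized nickel plausibly retains gluconate until the potential becomes slightly negative. Simply deleting the wait would also leave you with falling signals, because the −0.9 V pretreatment cannot maintain the response by itself.

Have the sampler leave the measured aliquot in the cell for the full 60 s hold. The order should be pulse, immediate scan, hold, and solution exchange, with the stirrer off. Begin the queue with five buffer cycles, and mix one part serum with four parts buffer, since neat serum can read severalfold low.

Support for this exact voltage and duration is limited, so give the sampler a preliminary job. Have it repeat your highest calibrator on separate electrodes, omitting the hold on one and varying it around −0.2 V on the rest. Select the flattest trend in raw currents, and verify blank baselines and spike recovery.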